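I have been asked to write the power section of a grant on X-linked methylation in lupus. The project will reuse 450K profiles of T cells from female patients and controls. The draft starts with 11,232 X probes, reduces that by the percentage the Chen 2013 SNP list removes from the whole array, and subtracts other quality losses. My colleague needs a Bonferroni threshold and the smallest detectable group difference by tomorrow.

The X count in this draft was scaled from a whole-array percentage, and the list behind it has no X probes at all. Its cross-reactive sister list covers both sex chromosomes, so the assumption is an easy one to make. Still, we would be subtracting perhaps a thousand or more tests that never get removed. Our threshold would be slightly too lenient and, more seriously, inherited variants could appear among the lupus hits in data we had called filtered.

I need actual probe identities. I will merge each list with the manifest, count unique entries per chromosome, and choose a recent SNP annotation that includes X. With minor allele frequency above 1%, something like 150–180 X exclusions would be reasonable, though the exact figure depends on the annotation.

Next I will remove the union of polymorphic, cross-reactive and failed probes, so overlaps count once. If N probes remain on X, the threshold is 0.05/N, and I can calculate the detectable difference at that level. The grant will state the reference version, frequency cutoff and counted losses.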